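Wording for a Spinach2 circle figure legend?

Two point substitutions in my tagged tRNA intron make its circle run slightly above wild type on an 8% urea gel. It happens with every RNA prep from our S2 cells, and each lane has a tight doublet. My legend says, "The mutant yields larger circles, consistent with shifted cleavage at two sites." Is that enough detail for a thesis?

Write "The mutant circle migrates more slowly; the cause has not been determined." Even "consistent with" favors something you haven't tested. Circular RNA may stay folded in urea, so point changes can cause a repeatable shift at constant length, and doublets occur with a single junction sequence.

To discuss cleavage, do RT-PCR on both samples with divergent primers, sequence several clones each, and align the junctions to their precursors. Added exon or missing intron bases indicate new boundaries. Otherwise, report no detected splice-site change and propose conformation or base modification as possibilities.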